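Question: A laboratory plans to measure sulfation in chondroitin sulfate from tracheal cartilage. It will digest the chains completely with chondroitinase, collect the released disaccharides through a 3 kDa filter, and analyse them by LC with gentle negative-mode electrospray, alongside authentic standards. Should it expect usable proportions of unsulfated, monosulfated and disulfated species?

Model answer: Choosing a polarity to protect a fragile group can be wasteful when it sacrifices other information and the group would have survived ionization anyway. That happens with trimmed chondroitin sulfate glycopeptides. Negative mode sequences their peptides poorly, while gentle positive nanospray appears to lose little sulfate, so a positive run can give the count from the precursor and the peptide from collisional fragments.

That penalty requires a peptide that needs sequencing. These analytes are free disaccharides, so nothing is sacrificed, and their acidic groups readily form anions. The laboratory should expect usable proportions. It should run negative mode as planned, assign each class by retention time and intact mass, and quantify it against the matching standard.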